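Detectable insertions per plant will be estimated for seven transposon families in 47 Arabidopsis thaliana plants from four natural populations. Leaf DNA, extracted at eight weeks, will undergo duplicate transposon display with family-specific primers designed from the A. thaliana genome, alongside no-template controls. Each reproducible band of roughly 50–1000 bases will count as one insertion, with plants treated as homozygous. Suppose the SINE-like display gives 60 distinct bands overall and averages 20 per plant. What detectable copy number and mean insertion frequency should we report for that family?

The calculation depends on each band representing one insertion of the intended family, so primer specificity comes first. Off-target products could be reproducible and would not appear in no-template controls. However, the primers were designed from this species' own genome, and display requires a matching element sequence next to an adapter-bearing restriction end, usually with nested amplification adding specificity. About four spurious bands in every plant would be needed to inflate the count by a quarter. An occasional stray band is possible, but nothing here suggests that many. Sequencing a few bands would confirm their identity.

Bands and loci can also fail to correspond exactly. Different insertions may comigrate, while a restriction-site polymorphism may split one insertion into two bands. With 60 bands spread over about 950 positions, only a few coincidences are expected, as a rough estimate, and they would shift the averages only slightly. Insertions with fragments outside the size window are missed, but the term "detectable" already allows for that.

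Finally, a band does not distinguish a heterozygote from a homozygote. If a tenth of band presences were heterozygous, the allele frequency would be overstated by about 5%. A. thaliana is overwhelmingly self-fertilising, so the error is probably smaller than that, and the count of occupied sites per plant is unaffected.

The family should therefore be reported as having about 20 detectable insertions per plant, equivalent to 20 per haploid genome under homozygosity, at 60 distinct sites. The mean insertion frequency is (47 × 20)/(47 × 60), or about 0.33, meaning that the average insertion occurs in about 16 of the 47 plants. This frequency applies to sites detected in the pooled sample, and within-population values should be calculated separately.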